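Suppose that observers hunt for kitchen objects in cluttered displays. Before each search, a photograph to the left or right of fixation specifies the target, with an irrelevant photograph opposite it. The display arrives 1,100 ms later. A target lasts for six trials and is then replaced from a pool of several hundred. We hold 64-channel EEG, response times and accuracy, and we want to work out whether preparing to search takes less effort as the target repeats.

An electrode records the sum of overlapping activity. Write the late voltage on presentation r as V(r) = P(r) − N(r), where P and N are the sizes of the positive and negative contributions. It follows that ΔV = ΔP − ΔN.

Conventional scoring attributes ΔV to the late positive component (LPC), which works for simple shapes. Photographs, however, can evoke a negative slow wave that diminishes with repetition. Then ΔN is negative and ΔV is positive, mimicking a growing LPC and greater effort. The difference alone cannot distinguish these cases, which leads to the following procedure.

1. Sign depends on the reference, so use averaged mastoids, with a 200 ms pre-cue baseline. Combine target sides, but keep any shape trials apart, since opposite trends can cancel.

2. Decide which contribution dominates, because the whole interpretation depends on it. Average across presentations, draw Fz, Cz and Pz separately, and map 475–700 ms. Centroparietal positivity points to P, and sustained frontocentral negativity points to N.

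3. If N dominates, define V(r) as each observer's signed Cz mean over that window. Positive peaks and rectified areas do not preserve the sum above.

4. Earlier negativities also respond to repetition, so separately measure the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the collapsed map).

5. Apply a Greenhouse–Geisser-corrected ANOVA, leaving presentations one and two unpooled. Calculate D = [V(2) + … + V(6)]/5 − V(1). Positive D means a smaller slow wave. If its distribution and repetition pattern mirror the N400's, it may reflect continuing familiarity effects.

6. Compare with behaviour and contralateral delay activity (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms), which should shrink. Omit 200–300 ms, where the N2pc grows after first presentation. The frontal P170 may not change, so it cannot be relied on to confirm long-term storage.

The evidence behind this account is narrow, and why photographs differ is unsettled. Verify the map in your own data, and avoid treating D as pure effort.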